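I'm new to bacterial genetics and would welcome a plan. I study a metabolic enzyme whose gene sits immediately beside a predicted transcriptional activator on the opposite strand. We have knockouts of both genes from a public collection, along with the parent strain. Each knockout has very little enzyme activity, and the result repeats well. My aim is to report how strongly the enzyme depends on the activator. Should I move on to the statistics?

Start by looking up the primers used to make the activator knockout. Collections were built from the annotation of their day, so a deletion can include part of the gene next door. A strain like that gives just the result you expect, reproducibly, even when the activator has no role.

Find the two homology arms in the parent genome and treat all the DNA between them as missing. Without primer records, sequence across each end of the cassette. Then see whether the gap touches the enzyme's coding sequence, ribosome binding site, promoter or regulatory sites as currently annotated.

If it does, you effectively have a double mutant, and statistics cannot extract regulation from it. Remake the deletion inside the activator gene, leave the intergenic DNA alone, and sequence the new junctions.

Once you have a clean strain, assay it with the parent, the enzyme knockout and an unrelated knockout bearing the same cassette. With equal backgrounds, dependence is (parent − clean activator knockout) / (parent − enzyme knockout). Finally, confirm that a plasmid carrying only the activator restores activity.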